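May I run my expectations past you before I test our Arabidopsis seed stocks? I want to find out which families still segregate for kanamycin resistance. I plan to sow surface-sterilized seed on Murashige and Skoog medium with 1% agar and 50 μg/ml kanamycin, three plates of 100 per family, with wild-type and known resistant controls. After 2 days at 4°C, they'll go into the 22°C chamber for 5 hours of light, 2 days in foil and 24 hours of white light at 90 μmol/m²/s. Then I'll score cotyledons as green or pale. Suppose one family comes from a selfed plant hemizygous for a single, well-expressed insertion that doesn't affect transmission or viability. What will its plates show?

Selfing a hemizygote gives one quarter homozygous, one half hemizygous and one quarter lacking the insertion. One well-expressed copy is enough for resistance. Your schedule should reveal this clearly: the first light promotes germination, the dark period produces etiolated seedlings, and the final day allows greening. Kanamycin inhibits plastid translation, so sensitive seedlings fail to green.

I did consider whether your light level could leave resistant seedlings pale enough to be misscored. It would have to be dim enough to limit chlorophyll accumulation severely, and 24 hours at 90 μmol/m²/s is ample. Ordinary differences between chambers might alter the shade of green, but far less than kanamycin does, and your controls will show both colours under your conditions. Late germinators can also look pale, but they should be few in healthy, stratified seed. Give doubtful ones another day of light and exclude ungerminated seeds.

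Expect about three green seedlings to one pale, or roughly 75:25 per plate and 225:75 overall with full germination. Green counts of about 66 to 84 per plate are ordinary sampling variation. Both classes will have long hypocotyls, but resistant seedlings will have open green cotyledons and sensitive ones pale yellow cotyledons. That family will score as still segregating.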